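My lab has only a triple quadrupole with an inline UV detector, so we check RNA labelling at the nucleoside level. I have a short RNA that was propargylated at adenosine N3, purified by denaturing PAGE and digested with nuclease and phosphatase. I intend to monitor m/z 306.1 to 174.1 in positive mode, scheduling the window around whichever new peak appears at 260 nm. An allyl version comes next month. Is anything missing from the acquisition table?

Your most important precursor, **m/z 296.1**, is missing, and a targeted run cannot reveal ions it never selects. N3-propargyladenosine starts at 306.1, but hydrolytic ring opening gives a formamide at 324.1, which then loses its formyl group. PAGE-purified material appears to be entirely the resulting aminoimidazole, 28 Da above adenosine instead of 38.

Begin with unscheduled selected-ion monitoring of all three masses, alongside a digest of unmodified RNA. Then take product-ion scans to choose transitions. Ordinary ribose loss would give 296.1 to 164.1 and 324.1 to 192.1, but verify those on your instrument.

Set retention windows from the ion traces. The product seems to be a weak absorber at 260 nm and may hide under guanosine, so UV might show only reduced adenosine. For independent confirmation, click some undigested RNA to biotin azide with copper and look for a gel shift, since the alkyne survives.

For allyl, conversion is partial, so retain 308.1, 326.1 and 298.1. Nobody has pinned down which purification step drives the change, so keep every channel if your workup changes.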